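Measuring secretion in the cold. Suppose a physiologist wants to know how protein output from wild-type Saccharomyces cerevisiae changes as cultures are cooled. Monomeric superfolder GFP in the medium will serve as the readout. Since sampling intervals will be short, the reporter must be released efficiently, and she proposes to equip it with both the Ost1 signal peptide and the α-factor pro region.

A quick measurement with this construct would understate what the cells can secrete, for Ost1 releases more GFP without the pro region. That region's chief contribution, entry into the endoplasmic reticulum, is already provided. Ost1 may deliver the protein before it folds, or it may engage the entry channel better. Findings are mixed across laboratories, so check yield and processing from both designs and the intact α-factor leader at equal copy number. Where GFP gathers in vacuoles, remove Vps10 domain 1. Barring a different winner, run the temperature series with Ost1 alone.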